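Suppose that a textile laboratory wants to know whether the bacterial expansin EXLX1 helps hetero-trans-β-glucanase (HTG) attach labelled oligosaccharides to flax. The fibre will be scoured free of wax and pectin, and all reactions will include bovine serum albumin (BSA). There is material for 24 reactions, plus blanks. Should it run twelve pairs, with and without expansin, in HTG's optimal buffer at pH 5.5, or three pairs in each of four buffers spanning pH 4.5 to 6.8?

A waxy coat might be expected to keep both proteins out, but scouring removes it. The choice really turns on an assumption in the first design, that an additive shows best where the process it assists runs best. This need not hold, and heavy replication at an unresponsive setting merely yields a convincing negative. The laboratory could dismiss expansin for flax when a different buffer would have shown a benefit.

On several celluloses, EXLX1 gives insignificant stimulation at HTG's optimum, moderate stimulation at pH 6–6.8 and the most at 4.5. The dip has no known explanation. Flax may well show it too, but that needs checking.

The second design is therefore better. Use pH 4.5, 5.5, 6 and 6.8, verifying each in a mock mixture. Subtract inactive-HTG blanks, divide counts with expansin by counts without, and carry forward the pH whose ratio is reproducibly highest, with counts well above background. Retain 0.33 mg/ml BSA in both members of every pair. It appears to stop HTG becoming immobilised on cellulose, a service that any added protein might otherwise provide.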